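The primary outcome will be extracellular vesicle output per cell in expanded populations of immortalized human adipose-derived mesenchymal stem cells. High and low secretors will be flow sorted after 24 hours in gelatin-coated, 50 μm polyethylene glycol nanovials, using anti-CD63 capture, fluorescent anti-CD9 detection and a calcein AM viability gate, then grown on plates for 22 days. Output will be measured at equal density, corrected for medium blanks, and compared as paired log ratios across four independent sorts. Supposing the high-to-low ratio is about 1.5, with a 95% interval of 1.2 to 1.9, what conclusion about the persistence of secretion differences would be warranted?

Nanovials hold each cell on gelatin and capture its vesicles locally, so sorting ranks cells by their release of CD63/CD9-positive vesicles over one day. The subsequent 22 days on plates allow many divisions, which should erase differences due only to cell-cycle position or a brief secretory burst.

Contact with a hydrogel could conceivably alter the cells' differentiation potential. However, the exposure lasts only a day, the surface is an ordinary adhesion substrate, and both groups receive the same treatment. The outcome is also secretion, which is measured directly and does not depend on retained multipotency, so this possibility does not alter the comparison.

A ratio of 1.5 will therefore be read as evidence that the secretion difference persists through expansion. Descendants of high secretors would be releasing about 50% more vesicles per cell than descendants of low secretors, with the data compatible with 20 to 90% more. Because the interval excludes one across four independent sorts, the warranted conclusion is a moderate, reproducible population difference lasting at least 22 days in this line.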